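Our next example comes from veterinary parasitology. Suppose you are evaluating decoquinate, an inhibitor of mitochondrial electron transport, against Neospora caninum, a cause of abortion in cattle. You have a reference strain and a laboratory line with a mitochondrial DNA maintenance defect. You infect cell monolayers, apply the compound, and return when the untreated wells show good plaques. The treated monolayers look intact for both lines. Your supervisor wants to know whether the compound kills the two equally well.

Keep the treated plates incubating, with the drug on, and look inside the cells of a spare plate. An intact monolayer tells you only that nothing has destroyed it yet. If high magnification reveals clusters of healthy vacuoles, staining today would count living parasites as dead.

Toxoplasma with impaired mitochondrial DNA repair can behave this way in atovaquone, needing about twelve days to form plaques instead of five to seven. That knowledge rests on one lineage, so for Neospora you must establish both whether it happens and how long to wait.

Here is the full procedure. Put about 500 tachyzoites into each confluent well and allow four to five hours for invasion without drug, checking that these starting conditions give countable controls. Aspirate the free parasites. Add several drug concentrations, with matched solvent on separate plates, and leave them on. Resist shortening the exposure to obtain plaques, because you would then be measuring recovery after washout.

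Leave your scoring plates alone and inspect the spares on days five and seven, and periodically afterward. Fix one treated set early, around day five or when control plaques first appear. Fix the controls before their plaques merge. When the clusters in the spares have become countable plaques, fix the main treated plates for both lines together.

Use methanol and crystal violet, and count every plaque, however small, under a stereomicroscope. Divide each line's treated count by its own control count and multiply by one hundred. State both fixation times. Plentiful early plaques suggest resistance, while plaques that only arrive late suggest tolerance.

Finally, challenge your interpretation. Retest survivors from an unfixed well, where high survival and the same lag would favor a population-wide trait. Include a complemented line, allowing for partial rescue if DNA damage lingers, and follow an unrelated drug for equally long. Even then, plaques cannot tell you whether the parasites grew slowly throughout or resumed growth as the compound decayed.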